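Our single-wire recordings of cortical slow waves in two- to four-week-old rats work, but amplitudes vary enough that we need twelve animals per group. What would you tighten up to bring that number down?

I'd tighten electrode depth first, because slow wave amplitude changes steeply across layers. Layer 5 suits adults, but at two weeks, at least in anaesthetised somatosensory cortex, immature middle layer currents leave a minimum near 850 µm and larger waves in layer 6, around 1,500 µm. Choose depths from a few linear probe profiles per age, zero at the pia, and confirm with a lesion. Keep the wire's exposed tip and a cerebellar reference consistent.

Next, match ages to within a day, since amplitude changes quickly over these weeks, and split each litter across groups, including litter in the analysis. Compare the same state at the same time of day, or at the same anaesthetic depth, keeping pups warm.

Your existing data can show whether age, litter or depth matters most. If the design allows, normalise to each animal's own baseline, which may be the biggest gain. Cutting the standard deviation by 30% would take you from twelve to about seven per group.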